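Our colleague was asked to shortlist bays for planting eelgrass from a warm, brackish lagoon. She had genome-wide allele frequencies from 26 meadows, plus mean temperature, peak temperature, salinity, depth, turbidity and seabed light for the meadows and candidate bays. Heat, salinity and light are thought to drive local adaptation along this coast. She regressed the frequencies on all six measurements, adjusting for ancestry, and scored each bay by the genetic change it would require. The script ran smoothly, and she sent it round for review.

The score, a geometric genomic offset, suits the question, but the effects behind it should be re-estimated with one model per measurement. Shallow water tends to be both warm and bright, and the two temperatures overlap heavily. With only 26 meadows, a joint regression assigns credit among such variables partly by chance. Those errors enter every bay's score without triggering a warning, and can leave the shortlist less useful than simply picking bays that resemble the lagoon. Separate models do credit the same effect several times. As the likely drivers were measured, that is probably the better bargain.

We recommend the following revision.

1. Express each measurement as a z-score, using the meadow means and standard deviations for the bays too.
2. Decide on K latent factors from the genetic principal components. Carry forward every SNP that clears the quality and frequency filters.
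3. Loop over the six measurements in LEA, calling `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B`. Here Y contains meadow frequencies and X contains the z-scores.
4. Combine the results with `cbind`, giving a matrix B with one row for each of the L SNPs.
5. Score each bay as `sum((B %*% d)^2)/L`, where d is its standardized difference from the lagoon. This equals dᵀBᵀBd/L and preserves the cross-products between measurements. Shortlist the lowest scorers.
6. Set that list beside one from squared Euclidean distance and one from a joint fit of the environmental principal components explaining roughly 95% of variance, projecting the bays onto those axes. Rerun everything with one meadow removed at a time.

The last step is needed because the superiority of separate fits has not been verified on real data. Bays that move substantially should be marked as doubtful. Her report should also explain that the scores give relative prospects only and take no account of inbreeding depression.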